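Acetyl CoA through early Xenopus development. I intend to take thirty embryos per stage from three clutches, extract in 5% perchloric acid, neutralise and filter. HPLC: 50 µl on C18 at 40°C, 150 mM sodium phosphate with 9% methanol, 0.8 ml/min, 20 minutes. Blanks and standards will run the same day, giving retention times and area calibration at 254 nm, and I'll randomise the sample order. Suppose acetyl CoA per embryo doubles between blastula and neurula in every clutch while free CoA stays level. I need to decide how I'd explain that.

Let's compare our clean standards with the extracts, which contain many other compounds absorbing at 254 nm. Could one mimic the rise? It would have to coelute with acetyl CoA and increase by as much as the entire blastula peak. The abundant nucleotides, such as ATP, elute early under these conditions, while acetyl CoA is well retained, so that is unlikely. A constant contaminant would actually shrink the fold change. Losing the peak after mild alkaline hydrolysis would be a simple confirmation.

External standards also miss extraction losses and oxidation of free CoA. These would need to differ by stage, and recovery of acetyl CoA would need to change twofold. With similarly sized, yolk-dominated embryos, identical processing and randomised injections, we expect them largely to cancel. The embryos do not feed, so cell division adds no bulk to explain the rise.

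We should therefore read this as a real doubling of acetyl CoA per embryo, and of its ratio to free CoA. The likeliest explanation is increasing mobilisation of stored fuel, shifting acetyl CoA supply relative to consumption. Free CoA can stay level through new synthesis or release from other acyl esters. Identifying the fuel, or separating faster production from slower use, would require tracers.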